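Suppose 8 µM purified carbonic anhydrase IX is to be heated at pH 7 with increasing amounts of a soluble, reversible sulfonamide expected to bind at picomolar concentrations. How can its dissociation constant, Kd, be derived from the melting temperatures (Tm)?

At Tm, half the protein P is unfolded, so total ligand is L = (K − 1)(Kd + P/(2K)), where K is the free protein's unfolding constant at that temperature. Tm should therefore keep rising. With some such sulfonamides it stops at 1:1, which whole-curve fitting misreads as weaker binding.

If yours stops, anchor provisionally at L = P, calculating K from the ligand-free melt: Kd(Tm) = P(K + 1)/[2K(K − 1)]. Lower the pH until the whole curve fits. At a common temperature, multiply each Kd by both partners' fractions in their binding protonation states. Accept agreement within about twofold.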